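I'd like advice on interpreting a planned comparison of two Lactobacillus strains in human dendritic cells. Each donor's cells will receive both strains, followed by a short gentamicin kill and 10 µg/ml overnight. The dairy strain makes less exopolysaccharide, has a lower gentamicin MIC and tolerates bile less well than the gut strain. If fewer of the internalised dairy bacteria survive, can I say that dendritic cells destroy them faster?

Donor variation would be most reviewers' objection, but testing both strains in every donor covers it.

Mine concerns leaving fluid-sampling cells overnight in something harmful to their passengers. What such cells drink probably reaches at least some of those passengers, and the least tolerant decline first. Gentamicin could therefore thin out your dairy strain preferentially, which you would read as faster destruction by the host.

In mouse macrophages, low-dose kanamycin can create a false survival difference within seven hours, at a concentration that does little in medium. That evidence concerns cytosolic bacteria, so with another aminoglycoside and bacteria in phagosomes it is a suspicion to test.

Make antibiotic-free incubation your main condition. Use the lowest dose that kills both strains in one to two hours, wash three times, and take a baseline. Run some wells with maintenance gentamicin for comparison. Plate supernatants after washing, at intervals and before lysis, and shorten the incubation if outside counts become appreciable beside lysate counts. Make your claim only if the dairy strain still does worse in the drug-free wells.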